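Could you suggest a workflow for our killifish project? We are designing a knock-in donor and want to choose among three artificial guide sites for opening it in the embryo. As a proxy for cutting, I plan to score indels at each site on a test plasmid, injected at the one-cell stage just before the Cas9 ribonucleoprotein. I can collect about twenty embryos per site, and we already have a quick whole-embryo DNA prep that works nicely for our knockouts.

Replace that quick prep with a nuclear one. Plasmid stranded in the cytoplasm probably goes unedited and could bury the signal from all three sites. Inject twice your knockout dose of ribonucleoprotein. Later, disrupt the embryos in ice-cold buffer and spin down the homogenate. Pass the resuspended pellet through two successive 1 M sucrose cushions, and use only the recovered nuclei for DNA extraction and sequencing. The approach has only modest backing from zebrafish and none from killifish, so pilot it with a proven guide and its cloned target, looking for more indels in nuclei than in the first supernatant.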